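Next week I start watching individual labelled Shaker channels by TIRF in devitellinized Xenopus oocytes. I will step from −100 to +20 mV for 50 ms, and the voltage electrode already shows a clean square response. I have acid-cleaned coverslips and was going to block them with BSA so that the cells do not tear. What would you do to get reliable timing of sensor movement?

Replace the BSA with a polymer cushion. Membrane lying against glass charges through a thin, resistive film even when your electrode trace looks square, and albumin adds only a few nanometres.

Incubate the coverslips for 30 minutes with 750 kDa polyethylenimine at 8.6 mg/mL in recording saline, rinse well and leave them wet. Do not be put off by its positive charge, because it preserves a conductive gap within TIRF range.

Then use di-8-ANEPPS to verify that the underside charges several times faster than your sensors move. Submillisecond performance has not been demonstrated.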